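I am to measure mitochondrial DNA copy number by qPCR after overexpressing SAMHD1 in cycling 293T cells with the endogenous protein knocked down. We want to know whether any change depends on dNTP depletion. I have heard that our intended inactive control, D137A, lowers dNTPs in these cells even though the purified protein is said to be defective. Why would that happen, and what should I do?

The cause has not been established. D137A might keep some hydrolase activity, or it might affect the cell cycle or dNTP synthesis. Whatever the explanation, it puts dNTPs between vector and wild-type levels in this system, so a copy-number change shared with wild type would not rule out depletion.

Reports from different groups conflict, so I will measure dATP and SAMHD1 protein at 48 hours for vector, wild type, D137A and D207N, in three separate transfections. The catalytic mutant D207N leaves dNTPs alone, and I will make it the null for the qPCR.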